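A hasty reader, seeing small calcium signals in a mouse's visual cortex, might diagnose unhealthy neurons. If the laboratory has adopted a faster fluorescent indicator, the animal may be fine. Brief flashes slip between camera frames and probably build up less, so standards from the earlier indicator are too demanding.

A materials scientist can err in the opposite direction. With plasticizer added, poly(lactic acid) forms crystals that take more heat to melt than those the pure polymer forms at that temperature. Using the pure polymer's rule exaggerates how much crystal is present. Each worker has treated a local standard as universal.

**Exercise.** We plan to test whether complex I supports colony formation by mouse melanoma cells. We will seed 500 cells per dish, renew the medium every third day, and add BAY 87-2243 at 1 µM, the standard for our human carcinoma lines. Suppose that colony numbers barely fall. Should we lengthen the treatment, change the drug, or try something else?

**Solution.** The treatment was defined in one class of cells and applied to another. Whenever that happens, a departure from expectation may reflect the borrowed standard instead of the process under study. The human dose stands where the old signal threshold and melting rule stood, and the unexamined property is sensitivity to the inhibitor. Since mouse melanoma can be much less sensitive, surviving colonies might lead us to dismiss a target that we had scarcely inhibited.

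First establish the dose locally. Although the evidence covers few lines, full blockade can take 20 µM in mouse melanoma where 1 µM suffices in human cells. Measure respiration up to at least 20 µM, and choose the lowest concentration that abolishes the maximal rate with FCCP, after subtracting the rotenone/antimycin background. Next, expose parental and complex I knockout cells for 72 hours with pyruvate and uridine. If the knockouts are spared, repeat the colony assay at that concentration, however large it seems.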